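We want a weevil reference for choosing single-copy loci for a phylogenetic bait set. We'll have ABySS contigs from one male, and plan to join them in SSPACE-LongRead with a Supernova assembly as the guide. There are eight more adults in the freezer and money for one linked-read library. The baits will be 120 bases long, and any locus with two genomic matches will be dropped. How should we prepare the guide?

Start from the fact that your reference will have two sources, although you think of one as merely a guide. A program that joins pieces along a template can also bring in sequence from it. If the template spells out both parental versions of a region, these can end up as two places in the genome.

Your template is the Supernova assembly, and its megabubbles export writes both haplotypes of phased regions together. Scaffold with that, and many or most complete BUSCOs, the genes expected to occur once, can come out falsely duplicated, however clean the ABySS contigs are. Pooling adults probably makes it worse. Your two-match filter would then discard the very loci you want.

So make the library from one adult, export in pseudohap2 style, and give the scaffolder just one of the two pseudo-haplotypes. That file can still hold extra allelic copies, called haplotigs. Before using it, look for duplicated BUSCOs, regions at half the usual read depth, and a length above the k-mer estimate from that adult's reads, leaving out scaffolds under 250 bp. If these point to haplotigs, run Purge Haplotigs and check again. Then scaffold, and confirm that BUSCO duplication hasn't risen before you pick baits.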